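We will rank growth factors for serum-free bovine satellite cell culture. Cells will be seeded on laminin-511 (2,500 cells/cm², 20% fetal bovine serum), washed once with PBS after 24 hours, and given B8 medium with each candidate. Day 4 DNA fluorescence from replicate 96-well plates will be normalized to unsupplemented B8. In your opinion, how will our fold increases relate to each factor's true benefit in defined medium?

The straightforward reading is that each fold increase measures what a factor adds to B8, so the best performers should be the most useful supplements in defined medium.

The serum seeding step could undo this if proteins left on the plate supported so much growth that added factors had little room to help. What adsorbs, however, is a thin film, mostly of albumin and attachment proteins such as vitronectin, on a surface where laminin already provides adhesion. Aspiration, washing and refeeding should dilute the liquid serum a few hundredfold, to roughly 0.1% or less. Any retained growth factors are a small, unreplenished supply beside the insulin and FGF2 already in B8. The controls share this carryover, and cells seeded so sparsely have room for several doublings before day 4.

The straightforward reading therefore holds. Your fold increases should be a fair guide to each factor's short-term benefit over B8 at the dose tested, and you can take forward those that consistently lead across the replicate plates.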